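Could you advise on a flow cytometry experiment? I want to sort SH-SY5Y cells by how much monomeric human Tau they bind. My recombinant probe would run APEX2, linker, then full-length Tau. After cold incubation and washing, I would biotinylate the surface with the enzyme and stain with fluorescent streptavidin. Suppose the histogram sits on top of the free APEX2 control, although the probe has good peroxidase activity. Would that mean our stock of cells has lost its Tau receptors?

Rebuild the probe with APEX2 at Tau's C-terminus, and measure binding directly before blaming the cells. Your design puts the enzyme on the N-terminus, where it can eliminate binding to SH-SY5Y cells even though the heparin-binding repeats are far along the chain. A probe that washes away gives a background histogram however active its enzyme is. The C-terminal version binds these cells in a dose-dependent way.

1. Give separate samples the new probe, the original probe, untagged Tau or free APEX2, matched at about 200 nM. Leave another sample untreated.
2. Hold them at 4 °C for 30 minutes, then wash with cold buffer.
3. Blot the cell lysates alongside the input proteins.

If untagged Tau stays on the cells and the original probe doesn't, the flat histogram reflects a failed probe. If no form of Tau stays, try the assay on cells known to bind it before doubting your stock. Book the sorter when the new probe is retained about as well as untagged Tau and better than the enzyme alone.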